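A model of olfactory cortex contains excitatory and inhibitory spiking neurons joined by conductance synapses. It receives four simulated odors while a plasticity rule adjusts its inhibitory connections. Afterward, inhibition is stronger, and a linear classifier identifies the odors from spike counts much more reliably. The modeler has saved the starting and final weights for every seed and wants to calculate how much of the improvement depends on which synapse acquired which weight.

Compare the trained circuit with a never-trained random one that has the same final excitation/inhibition balance. This control follows from how the improvement arises.

Write each final inhibitory weight as a mean times a relative value. Learning changes both. A larger mean can improve decoding by making firing asynchronous and irregular, while the relative values fit inhibition to each cell's drive. A shuffle misassigns those values, so heavily driven cells may lose the inhibition they need. Its cost therefore mixes lost structure with fresh damage. We need to change the mean alone.

A spike delivers charge roughly proportional to peak conductance G, decay time τ, and the distance from rest to the reversal potential. Using mean conductances, weights included, the balance is

g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|).

Since g is linear in G_I, draw weights from the starting distribution and multiply the inhibitory ones by g_trained/g_initial. Drawing from the final distribution would recreate the shuffle. Keep the odors identical and plasticity off.

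Equal g need not produce equal activity, so compare rates, interspike interval variability, pairwise correlations, and variance in the leading principal components during stimulation. If they disagree, sweep g and select it on those statistics. Measure them also in a copy shuffled within connection types, to expose any damage.

Now freeze all four networks, fit a new classifier to each, and score held-out trials. The total gain splits into (matched − initial) plus (trained − matched), so the share that balance leaves unexplained is

F = (trained − matched) / (trained − initial).

Give an interval across seeds. Near zero, balance suffices, however badly the shuffled copy performs. A clearly positive F with comparable dynamics supports learned structure. Because ceiling accuracy can hide a difference, repeat with more similar odors.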